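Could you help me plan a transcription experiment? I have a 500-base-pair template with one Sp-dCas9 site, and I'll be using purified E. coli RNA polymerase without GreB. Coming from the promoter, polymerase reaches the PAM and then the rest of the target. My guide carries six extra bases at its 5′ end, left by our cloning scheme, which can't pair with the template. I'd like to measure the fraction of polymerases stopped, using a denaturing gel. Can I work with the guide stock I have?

Yes, use your stock. An unpaired six-base tail is a concern when polymerase enters from the PAM-distal end, where it increases read-through. Your polymerase meets the PAM first. From that side the tail makes no detectable difference and an ordinary block is almost complete, so the usual assay is all you need.

1. **Load the protein.** Incubate dCas9 with a modest excess of guide, then add enough complex to saturate the template. Confirm binding with a gel shift, because any empty template will produce full-length RNA and look like leakage.

2. **Prepare a reference.** Set up the same reaction without dCas9, using identical amounts of DNA and polymerase. This shows how much full-length product an unobstructed template gives.

3. **Allow one round of transcription.** Use your normal single-round protocol, keeping buffer, nucleotides and temperature the same in every tube. Choose a time long enough for the reference reaction to finish, and quench all samples at that time.

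4. **Resolve the products.** Run them beside an RNA size ladder. Look for a shortened transcript ending a little before the bound site, and for the run-off transcript in the reference lane.

5. **Calculate the stopped fraction.** Subtract background and correct for loading. Divide full-length signal with dCas9 by full-length signal without it to get read-through, then subtract that ratio from one. Check that the lost full-length product is accompanied by the shortened band, as it should be if polymerase started normally and stopped at the site.

6. **Repeat independently.** Assemble fresh reactions for each replicate, and report the mean and spread. If you get substantial run-off, look first at whether dCas9 is loaded and occupying the DNA.

There is no reason to reclone the guide or design a stronger extension for this layout. Go ahead with the template and RNA already in your freezer.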